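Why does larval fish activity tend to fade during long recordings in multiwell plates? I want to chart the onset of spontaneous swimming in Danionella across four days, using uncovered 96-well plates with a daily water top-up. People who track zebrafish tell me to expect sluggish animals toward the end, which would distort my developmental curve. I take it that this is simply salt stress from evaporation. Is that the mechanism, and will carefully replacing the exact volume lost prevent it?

Most people would first refill more precisely, but even a perfect daily refill leaves the salts concentrating for a day and then being diluted all at once. That much is certain. Whether it causes the fading is less clear. It is the explanation I would bet on, yet a rising and falling water level could instead make swimming harder to detect, which would also distort your onset curve.

What does happen in zebrafish is that larvae under adhesive film behave more robustly and for longer than those in refilled wells, with no noticeable harm over days 4 to 7. Danionella could have different oxygen needs, so test before transferring the practice.

Split a clutch between open wells refilled daily and wells closed with optical adhesive film and left alone. Record them side by side for your whole four days. Load spare larvae, since you must exclude wells that trap bubbles. Compare survival, final-day activity and day/night contrast, and count those exclusions. Chart the onset under film if the sealed larvae fare at least as well and enough wells remain. If they fare worse, try another film or stay with refills.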